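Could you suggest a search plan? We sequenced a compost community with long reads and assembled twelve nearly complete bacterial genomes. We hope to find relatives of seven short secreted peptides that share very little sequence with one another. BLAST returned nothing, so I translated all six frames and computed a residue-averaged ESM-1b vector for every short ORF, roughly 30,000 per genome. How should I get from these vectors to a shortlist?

Most people would sort by cosine similarity, but against so many ORFs it can miss a real relative with all seven queries, possibly because it discards vector length. An empty shortlist would tell you little.

Keep the vectors unnormalized and rank each genome's ORFs by Manhattan distance, Σ|qᵢ − xᵢ|, from each query q to each ORF x, smallest first. Euclidean distance also serves. Results vary between labs, so first add your known peptides to one full genome's ORFs and confirm that they retrieve one another within the top five, excluding self-matches.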